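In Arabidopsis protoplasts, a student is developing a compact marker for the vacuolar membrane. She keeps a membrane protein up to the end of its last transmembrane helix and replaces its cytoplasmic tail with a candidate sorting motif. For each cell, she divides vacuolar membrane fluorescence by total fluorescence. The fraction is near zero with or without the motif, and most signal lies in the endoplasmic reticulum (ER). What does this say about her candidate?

Delivery requires successive events, so roughly, delivered fraction = fraction properly seated × fraction of those exported × fraction of those correctly sorted. Flanking lysines or arginines promote seating. Cutting them away can push the first factor toward zero, concealing whatever the motif contributes later.

She must therefore vary both independently. If her cut removed a basic residue, she should compare the bare truncation, motif alone, native residue alone, and both. Rescue only with both suggests masking. This explanation is inferred from one animal receptor, so those constructs must test it in plants.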